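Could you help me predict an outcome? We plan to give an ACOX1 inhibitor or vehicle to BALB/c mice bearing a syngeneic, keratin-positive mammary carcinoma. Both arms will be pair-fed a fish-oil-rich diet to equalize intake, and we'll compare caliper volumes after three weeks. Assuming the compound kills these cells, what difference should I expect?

Most people would ask whether dosed mice will simply eat less, but pair-feeding deals with that.

I'd look at your use of an unselective reading to stand for one ingredient. Anything else that produces the reading gets booked as that ingredient. Plant engineers encounter this when they take lost binding by a sugar-recognizing protein as proof that a desired sugar chain has formed: incomplete chains also fail to bind, so the yield looks too high.

Your calipers respond equally to living cancer, liquid and dead tissue. The volume difference could therefore be much smaller than the kill, or absent, and you might declare the compound inactive.

In xenografts, fish-oil feeding plus ACOX1 inhibition can leave tumors of ordinary size with fewer cancer cells, probably because fluid, necrosis and perhaps stroma take their place. I can only suspect this in your model. To settle it, collect both arms together and score non-necrotic, pan-keratin-positive cancer cells across whole sections, excluding skin and normal ducts. Multiply their area fraction by drained tumor weight and judge efficacy on that, ahead of size or weight alone.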